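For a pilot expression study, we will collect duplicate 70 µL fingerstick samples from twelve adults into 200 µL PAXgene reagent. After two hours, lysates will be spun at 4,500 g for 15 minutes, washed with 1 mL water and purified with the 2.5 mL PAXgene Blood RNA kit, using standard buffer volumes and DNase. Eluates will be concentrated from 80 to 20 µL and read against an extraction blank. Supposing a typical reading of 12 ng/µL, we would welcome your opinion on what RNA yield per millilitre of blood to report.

PAXgene reagent lyses blood cells, stabilizes their RNA and precipitates it as complexes that can be pelleted. This step depends on the ratio of reagent to blood. Your 200 µL per 70 µL is about 2.9 to 1, close to the standard tube's 6.9 mL per 2.5 mL, or 2.8 to 1. The RNA is then released from the pellet and captured on a silica membrane.

Could buffer volumes intended for roughly 35 times more blood wash away so small a sample? The RNA stays in the pellet during the water wash, and it binds to silica according to the salt and alcohol concentrations, which the standard volumes preserve. The column washes are formulated to keep it bound. The main effect of the full volumes is a dilute eluate, which your concentration step addresses. Any modest handling loss is already part of the recovered yield that you are measuring.

Taking 12 ng/µL as the blank-corrected reading, the 20 µL concentrate contains 240 ng. Dividing by 0.070 mL of blood gives about 3,400 ng/mL, which is within the usual range of a few micrograms per millilitre for whole blood and gives no hint of a major loss.

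Report a typical recovered yield of about 3.4 µg RNA per millilitre of blood, or 240 ng per fingerstick sample. Average each person's duplicates and give the spread across the twelve adults.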